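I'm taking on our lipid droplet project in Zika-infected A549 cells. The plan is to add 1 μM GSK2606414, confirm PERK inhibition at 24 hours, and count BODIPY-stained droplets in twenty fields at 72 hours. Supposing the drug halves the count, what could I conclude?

I'd be naming a cause from one inhibitor, yet the difference it makes includes everything it touches. Valinomycin, added to relieve the voltage opposing a membrane enzyme, can also inhibit that enzyme, so the measured rate blends two effects.

My second effect would involve IRE1α. In this system its phosphorylation partly falls with the drug at 48 and 72 hours, but not at 24, for unknown reasons. If IRE1α favours droplets, I'd overstate PERK's share. So far I could only call them drug-sensitive.

I'll blot PERK with phosphorylated and total IRE1α at all three times. ATF4 and spliced XBP1 won't substitute, since they fade while the sensors stay phosphorylated. Titration doesn't separate the effects here, so if both sensors fall, I'll report both and repeat the counts after PERK depletion.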